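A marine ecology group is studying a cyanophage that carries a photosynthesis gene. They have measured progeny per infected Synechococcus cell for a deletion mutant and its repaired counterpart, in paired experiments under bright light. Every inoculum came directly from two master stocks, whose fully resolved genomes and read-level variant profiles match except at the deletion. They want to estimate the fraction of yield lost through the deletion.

Each measured yield can be modelled as a product of the day's host condition, H, the phage's genetic background, B, and random error. The mutant has an additional factor, D, for the deletion. Dividing paired yields removes H and gives

mutant yield / repaired yield = D × (mutant B / repaired B) × error.

The background ratio causes trouble when stocks have been verified only at the edited site. Separate plaque isolations and passages can introduce unshared mutations, and no amount of replication separates their effects from D. Such stocks need a genome-wide comparison.

These inocula, however, came straight from stocks already known to match everywhere else. The background ratio is therefore one, and the familiar paired estimate applies without additional sequencing.

Take the natural logarithm of each experiment's yield ratio, average these values, and exponentiate to estimate D. Obtain its limits by exponentiating the t-based confidence limits of that mean. The fraction of yield lost is 1 − D. This loss belongs to the deletion, including any influence it has on adjacent genes.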